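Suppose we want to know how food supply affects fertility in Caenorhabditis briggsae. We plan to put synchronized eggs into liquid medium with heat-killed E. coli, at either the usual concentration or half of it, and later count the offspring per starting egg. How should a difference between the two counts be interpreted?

An egg contributes offspring only if it first becomes an adult. At ration r, let m(r) be the fraction maturing and b(r) the offspring per adult. The measured yield is Y(r) = m(r) × b(r), so:

Y(half)/Y(full) = [m(half)/m(full)] × [b(half)/b(full)].

Reading this as fertility requires the first bracket to equal one. In liquid cultures of C. elegans, however, halving an adequate heat-killed ration can divert larvae into dauer arrest, although live food can be thinned much further. That is practical experience rather than a measured curve, and the margin for C. briggsae should be treated as unknown. If m(half) collapses, yield collapses whatever b is.

To measure m, grow three wells of 25–50 synchronized eggs per ration and count adults on days 3–5, before offspring mature. Any restriction of larvae needs that pilot first.

To remove m from the comparison, give both groups the same upbringing, since adults cannot become dauers. For this fertility question, rear everyone on a proven full ration, wash and split them at confirmed adulthood, and compare offspring per adult on full and half food.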